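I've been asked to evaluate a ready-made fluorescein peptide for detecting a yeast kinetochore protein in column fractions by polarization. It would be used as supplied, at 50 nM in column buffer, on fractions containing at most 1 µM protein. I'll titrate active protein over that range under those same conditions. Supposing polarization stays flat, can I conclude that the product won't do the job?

A negative result from a dye-bearing molecule makes me pause, since attachments can spoil contacts or introduce stickiness. In displacement assays, the obvious peptide may become insoluble once labelled, or bind too weakly to register. One then labels a tighter partner for the site and keeps the original peptide bare.

But I could only be misled if I took the conjugate to speak for the natural peptide. Here the conjugate itself is on trial, under exactly its working conditions. The dye may well have harmed it, or the motif may simply be weak, and either way it fails to detect our protein.

So yes, the conclusion would hold. I'll run the ordinary titration with 50 nM peptide and zero to 1 µM protein, and report a flat curve as showing that this product is unsuitable for our fractions.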